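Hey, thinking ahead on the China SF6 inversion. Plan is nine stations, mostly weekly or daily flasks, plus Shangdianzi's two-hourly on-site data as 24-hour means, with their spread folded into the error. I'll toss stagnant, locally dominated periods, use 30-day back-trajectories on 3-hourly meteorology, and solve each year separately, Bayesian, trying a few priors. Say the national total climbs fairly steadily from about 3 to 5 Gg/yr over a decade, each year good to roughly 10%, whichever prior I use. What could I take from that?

Shangdianzi's dense record is what catches my eye, since it could let northern China dominate the fit. But daily averaging cuts twelve correlated readings to one, their spread downweights noisy days, and eight other stations broaden the coverage, so I wouldn't expect it to manufacture a national trend. Your endpoints differ by 2 Gg/yr against a combined uncertainty of roughly 0.6, and the separately solved years between them climb steadily under every prior. Any constant transport bias would mostly shift the level. I'd conclude that China's SF6 emissions really rose, by about two-thirds, or roughly 0.2 Gg/yr each year, without reading much into individual year-to-year steps.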